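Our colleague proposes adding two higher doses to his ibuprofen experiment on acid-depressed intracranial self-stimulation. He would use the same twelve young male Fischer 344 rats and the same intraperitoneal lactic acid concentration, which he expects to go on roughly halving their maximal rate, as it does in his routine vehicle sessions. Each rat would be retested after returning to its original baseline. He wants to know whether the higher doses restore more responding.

A single concentration can cause trouble when an analgesic is tested across both sexes of this strain. At 1.8%, only females lose maximal rate, and the 5.4% that slows males may leave females impaired for weeks. His animals, however, are all male, so there is no second sex to accommodate. Results differ between labs, which makes a local check necessary, but his vehicle sessions already provide it: the drop is partial, and he requires recovery. He should keep his usual concentration and add the two doses.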